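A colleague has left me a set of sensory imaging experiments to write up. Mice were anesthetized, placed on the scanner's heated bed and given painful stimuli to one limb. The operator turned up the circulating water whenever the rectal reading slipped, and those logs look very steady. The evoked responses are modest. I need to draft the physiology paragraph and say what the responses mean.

A steady log like this arises because someone keeps raising the floor temperature until heat input balances loss. Heat escapes almost everywhere but enters only where the mouse touches the bed. Roughly, contact minus core temperature equals (heat loss − metabolic heat) / (contact area × conductance per unit area). On a conventional bed, that can mean a noxious 44–47 °C underneath with a back near 35 °C.

So I need the original bed, coil and water settings, and a mouse stabilized in the bore. Using fiber-optic probes calibrated in the field, I will read the interface directly above the pipes, then mid-trunk and front, along with back, scalp and air. I must keep these separate, since a mean would bury the peak. Anything above about 39 °C means recommending an enclosure near 36 °C so the floor can run cooler.

If the rig is gone, I will write that skin temperature was unmeasured and that similar beds reach 40–47 °C locally. Ongoing pain could dampen limb responses, but I cannot claim that it did.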